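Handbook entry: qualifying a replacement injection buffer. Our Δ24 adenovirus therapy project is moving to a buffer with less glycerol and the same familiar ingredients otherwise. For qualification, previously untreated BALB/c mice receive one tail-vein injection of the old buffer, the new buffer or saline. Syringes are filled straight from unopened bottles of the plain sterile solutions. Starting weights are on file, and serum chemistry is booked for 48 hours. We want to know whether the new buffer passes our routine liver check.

Keep the booked 48-hour collection.

When mice receive Δ24 virus intravenously, we bleed at about 12 hours and again at 48–72 hours. Incoming capsids can kill Kupffer cells, the liver's macrophages, with a brief enzyme rise, while viral gene expression in the liver is linked to later injury that can be severe. Either sample alone can miss damage. These syringes contain plain buffer, however, so there are no capsids or viral genes to justify that schedule.

1. Randomize the mice to the three solutions, and match injection volume and speed. This keeps the injection itself from creating a group difference.
2. Set humane endpoints, observe the animals after dosing, and weigh them daily. Serum chemistry cannot reveal every kind of poor tolerance.
3. Collect blood once at 48 hours, alternating among groups and using one technique. Rough handling and hemolysis can raise AST without liver injury.
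4. Measure ALT and AST in a single analyzer run, so that variation between runs does not resemble a buffer effect.
5. Compare each buffer with saline by one-way ANOVA and Dunnett's test, which allows for the shared control. Check the facility's reference ranges too, because small groups can miss a real difference.
6. Pass the buffer if enzymes, weights and behavior meet the usual acceptance limits. Record that the approval covers the buffer alone, since that is all the animals received.

Once virus is added, schedule both bleeds for every group, including vehicle controls. Laboratories report differing patterns of injury after virus, so check the timing for that vector, dose and strain with a pilot at 6, 12, 24, 48 and 72 hours. The present qualification needs no such pilot.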